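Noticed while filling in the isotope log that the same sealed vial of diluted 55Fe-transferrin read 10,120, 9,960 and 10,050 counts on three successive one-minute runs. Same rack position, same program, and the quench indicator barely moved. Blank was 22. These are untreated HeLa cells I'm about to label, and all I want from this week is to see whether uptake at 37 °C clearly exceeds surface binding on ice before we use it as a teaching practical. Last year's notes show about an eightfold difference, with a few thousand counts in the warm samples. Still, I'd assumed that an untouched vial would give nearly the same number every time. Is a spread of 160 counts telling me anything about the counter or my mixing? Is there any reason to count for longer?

No, that spread is normal counting statistics. Radioactive decay is random, and the standard deviation of a count is about its square root, so at 10,000 counts you expect roughly 100, or 1%. Your three readings have a standard deviation of about 80, which gives no reason to suspect the counter. Recounting one sealed vial doesn't test how reproducibly you mix or pipette, but there's no drift to suggest settling either.

One minute is plenty for this week's experiment. With, say, 3,000 counts in a warm sample and 375 in a cold one, the counting errors are about 2% and 5%, which are tiny beside an eightfold difference. I'd only count longer if samples came in below about 100 counts.

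Go ahead and label, subtract the blank, and use triplicate wells, since washing and cell number will contribute more variation than the counter. Prechill the cold cells and medium before adding the label so that they don't internalize any. Keep those three readings for the practical, too, as they make a good demonstration of Poisson statistics.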